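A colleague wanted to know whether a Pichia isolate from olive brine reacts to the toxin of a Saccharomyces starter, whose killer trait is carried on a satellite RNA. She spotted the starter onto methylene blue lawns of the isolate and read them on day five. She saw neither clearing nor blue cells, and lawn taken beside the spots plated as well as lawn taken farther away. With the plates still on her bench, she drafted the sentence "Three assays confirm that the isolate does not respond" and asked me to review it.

The sentence claims more than she measured. All three assays detect death or inhibition, so all three can miss living cells that change shape. Such a response may appear late, as a white, raised halo that passes for thick growth. For now she can write "no killing detected; morphology not assessed."

Above all, she should keep the plates and look at the cells. I recommended these steps.

1. Cure the starter by growing it on rich medium with about 5 µM cycloheximide. Confirm that the satellite double-stranded RNA is gone and that the derivative no longer kills a sensitive lawn.
2. Spot parent and derivative on fresh lawns, in about ten independent replicates.
3. Score clearing and staining around day five, then continue incubating, noting white or raised rings separately. Halo timing is poorly known, so let a known halo-forming pair set the endpoint. Failing that, reading every two days for two weeks is a sensible but untested schedule.
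4. Suspend cells from the ring, or beside the spot if none forms, in buffered saline. Do likewise for distant lawn and lawn beside the derivative. Using a counting chamber and one fixed shape criterion, divide elongated cells by normal cells.
5. Adjust each suspension to 1,000 cells/mL, plate 100 µL and count colonies after three days. Divide the near-spot count by the distant-lawn count for relative viability, since elongation and death can occur together.
6. Compare the locations, using Welch's t-test if variances differ, and report inhibition, death and shape separately.

Nitrogen shortage, carbon source and temperature can also elongate cells, so a halo points to the toxin only if the derivative lacks one. Even that would not prove that purified toxin suffices. Nobody knows how common these responses are, and her isolate may have none. She can write "no response detected" once all three outcomes remain negative after extended incubation with working controls.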